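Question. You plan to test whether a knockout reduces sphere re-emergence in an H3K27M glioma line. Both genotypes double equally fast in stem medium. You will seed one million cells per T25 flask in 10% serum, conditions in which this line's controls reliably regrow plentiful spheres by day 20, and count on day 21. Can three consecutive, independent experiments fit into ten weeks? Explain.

Model answer. General sickness of the knockout is the obvious concern, but its normal doubling argues against that.

A single count can mislead if it precedes the response, as when fly brains in high potassium are harvested at an hour, before their activity genes have risen much. In glioma cultures, controls and knockouts first flatten alike, so counting before controls recover understates the gene's role. This commonly calls for four to five weeks in serum.

However, that error requires controls that are still in their lag on counting day. These controls regrow by day 20 under the very conditions proposed, so a reduction will be measurable on day 21.

The schedule therefore stands, with three runs taking nine weeks. Count floating spheres in ten random fields per flask, and report the comparison at day 21.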